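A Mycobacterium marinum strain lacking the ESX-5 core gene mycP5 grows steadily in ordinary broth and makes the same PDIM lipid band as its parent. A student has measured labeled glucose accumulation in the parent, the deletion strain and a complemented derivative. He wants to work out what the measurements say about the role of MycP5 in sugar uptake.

This strain is growing without a normally essential gene. Outer membrane leakiness permits that, so isolation favors leaky clones, including ones that retain PDIM. Glucose accumulation may therefore reflect both deletion and background, whatever the lipid band shows. Complementation repairs only the deletion, so any remaining leak points to the background. To detect it, compare all three strains on replicate lawns with discs of ampicillin plus clavulanic acid, which must cross that membrane. Enlarged zones in both mutant and complement, despite restored PE_PGRS secretion in the latter, indicate a probable secondary defect.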